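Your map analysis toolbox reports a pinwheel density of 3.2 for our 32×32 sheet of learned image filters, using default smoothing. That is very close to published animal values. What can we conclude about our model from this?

On its own, very little. The value is compatible with the animal figure of about 3.14 pinwheels per squared column spacing, but filtered random noise can give similar values. On a 32×32 sheet, smoothing can create both the pinwheels and the apparent spacing. The sample is also small: with a spacing of ten units, you would have only about 33 pinwheels, so close agreement could be luck.

Five checks will show whether it means more:

1. Shuffle the filter positions a few hundred times and rerun the identical analysis. If 3.2 is typical of the shuffles, it is no evidence of learned organization. Do this first.

2. Inspect the unsmoothed map. Look for similar orientations among neighbors and a ring in the power spectrum of exp(2iθ), where θ is preferred orientation. Without a peak, spacing and density are poorly defined.

3. Fit Gabors and check that their centers progress smoothly across the whole sheet, as in cortex. Otherwise, as in topographic ICA, sheet domains can be salt-and-pepper in visual space. Plot units at their centers, colored by orientation and unsmoothed. If they cluster no more than with shuffled orientations, don't compare the density with animals.

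4. Vary the smoothing from half to twice the default. A trustworthy estimate has a plateau, whereas spacing that tracks the kernel width comes from the analysis.

5. Train about ten seeds, ideally at 64×64 or larger, and report the mean and confidence interval.

If these hold up, you can say that the model learns a roughly periodic orientation map with animal-like pinwheel density. That still wouldn't show that cortex learns the same way, because quite different models reach this value.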